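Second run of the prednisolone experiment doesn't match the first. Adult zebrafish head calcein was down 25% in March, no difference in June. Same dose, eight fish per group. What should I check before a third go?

Check first whether the two runs really disagree, then the drug and what was fluorescing.

1. Consider chance. With eight per group and 20% variation between fish, a true 15% drop could easily give both results. Compare the confidence intervals, and check whether one fish or tank drove March.
2. Confirm that the June drug worked. Compare stock age, precipitation, solvent and water changes, and make sure there was no carbon filtration. Measure fkbp5 induction if you saved tissue.
3. Reopen both image sets blind, look for bright superficial chin patches, and remeasure a defined bone such as the opercle. Breeding tubercles on the lower jaw of both sexes take up calcein, but stay dark for one to two weeks after shedding their caps, often following spawning. If your outline included them, uneven spawning history could create or hide a difference. Plot individual fish by sex and length. If the March effect disappears, it probably wasn't general bone loss.
4. Compare the controls between runs. A shift points to age, calcein pH, washout time or imaging settings, and saturated pixels could conceal a difference.

For the third run, use fresh drug, length-matched siblings balanced by sex, at least three tanks per treatment, and no matings. Calculate numbers from your pooled variation, expecting roughly 30 per group to detect a 15% drop with 20% variation. Add regenerating scales or fin rays as a readout, since newly forming bone responds more clearly to glucocorticoids than the established skull.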